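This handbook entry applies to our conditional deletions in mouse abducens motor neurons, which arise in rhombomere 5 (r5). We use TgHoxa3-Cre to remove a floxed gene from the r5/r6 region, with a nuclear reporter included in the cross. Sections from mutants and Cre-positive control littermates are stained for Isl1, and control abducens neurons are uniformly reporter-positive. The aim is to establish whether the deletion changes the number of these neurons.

Most people would simply compare mutant and control counts, and that is correct here.

1. Note the segment of origin. TgHoxa3-Cre misses caudal r6, so neurons that might arise there need MafB-Cre, which covers r6 completely. Abducens neurons come from r5, inside the recombined territory, so keep the existing cross.
2. Confirm loss of the gene product, because floxed alleles can recombine less readily than reporters.
3. Count Isl1-positive abducens neurons at matched levels and compare genotypes, using one value per animal because sections from one brain are not independent.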